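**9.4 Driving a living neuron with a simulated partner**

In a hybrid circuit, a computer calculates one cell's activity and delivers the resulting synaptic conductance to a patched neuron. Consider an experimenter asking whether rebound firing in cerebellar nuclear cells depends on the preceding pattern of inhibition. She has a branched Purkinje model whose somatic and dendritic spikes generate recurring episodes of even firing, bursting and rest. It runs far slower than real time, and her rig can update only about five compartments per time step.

The stimulus is useful only if the small model preserves all three episodes. Conventional collapse conserves axial resistance but sacrifices length, and length governs how the two spike generators interact. Shortened Purkinje models tend to lose their tonic episode, even with extra dendritic load, whereas shortened neocortical pyramidal models may stop bursting. One of the five compartments should therefore be spent on distance.

1. Reserve one compartment for the unaltered soma and three for successive portions of the arbor. From each portion's branch radii rᵢ and lengths lᵢ, obtain R = √(Σrᵢ²) and L = Σ(lᵢrᵢ)/Σrᵢ.
2. Make the fifth a slender neck between soma and arbor, with the same active and passive properties as dendrite. A length of 400 µm and a diameter of 3 µm are reasonable first guesses. Moving outward from the soma, use smooth, smooth, spiny and spiny dendritic capacitances.
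3. Form the ratio C of original to remaining dendritic area, including the neck. Scale up dendritic capacitance, calcium shell depth, and the densities of channels, pumps and exchangers by this factor.
4. Vary the neck, revising C, until the complete repertoire returns. This is the decisive step, and a length borrowed from a model with different axial resistivity may fail. A cell that bursts from the outset needs a longer neck. One that never bursts may need either a longer or a shorter one.
5. Where extracellular potassium is tracked, begin with its accumulation coefficient divided by C. Lower it to prolong the tonic episode, or raise it to shorten the episode.

The construction has been shown to work only qualitatively, in one hand-adjusted model, so validate it before patching. Compare voltages in both soma and dendrite, expecting a single calcium spike per burst and none in the tonic episode. For a pump-driven rhythm, increasing sodium-potassium pump block should bring both models to sustained bursting and eventually depolarization block. Because the neck is fictitious, any synapses onto the simulated cell need their own comparison.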